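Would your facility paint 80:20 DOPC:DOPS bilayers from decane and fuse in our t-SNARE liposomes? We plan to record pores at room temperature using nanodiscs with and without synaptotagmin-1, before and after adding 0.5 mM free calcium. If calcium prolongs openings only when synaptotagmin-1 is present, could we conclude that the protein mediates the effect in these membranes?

Painting relies on a solvent to carry every ingredient, and anything insoluble may never reach the membrane. With saturated DPPS, decane gives failed or depleted bilayers, so that lipid has to be dried onto the aperture from water and resealed afterwards.

That problem requires a lipid that won't dissolve. Your DOPC and DOPS both dissolve in decane, and your question doesn't call for saturated chains.

So yes, that outcome would support synaptotagmin-1 mediating the calcium effect in this composition. We will paint conventionally, confirm thinning by capacitance, fuse in your liposomes, and add the nanodiscs once the baseline is quiet.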